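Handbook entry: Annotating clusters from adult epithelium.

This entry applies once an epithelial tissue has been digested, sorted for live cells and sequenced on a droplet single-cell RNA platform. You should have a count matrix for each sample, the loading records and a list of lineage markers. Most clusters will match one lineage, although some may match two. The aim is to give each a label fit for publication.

A hasty annotation can turn two attached cells into a new progenitor. Joined neighbors survive digestion and sorting, pushing estimated doublet rates as high as roughly 30%. The platform's quoted rate covers only chance co-encapsulation, so test every mixed cluster before labeling it.

1. Cluster each sample separately, because integration can blur the evidence.
2. Score cell cycle and keep proliferating clusters, whose high counts can mislead.
3. Look for UMI and gene counts above both parents, since two cells supply more RNA.
4. Check for an absence of unique markers, since pairs carry only parental genes.
5. See whether DoubletFinder calls concentrate there (pN = 0.25, pK swept per sample). Expect 20% doublets to allow for attachment.
6. Average the parents' mean normalized profiles to imitate a pair. Look for a correlation with the cluster of at least 0.99, exceeding either parent alone.
7. Remove clusters meeting steps 3 through 6, calling them putative doublets because the evidence is computational.
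8. Merge and repeat at 10% to catch rarer pairs. Confirm any surviving intermediate in situ, where individual cells are visible.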